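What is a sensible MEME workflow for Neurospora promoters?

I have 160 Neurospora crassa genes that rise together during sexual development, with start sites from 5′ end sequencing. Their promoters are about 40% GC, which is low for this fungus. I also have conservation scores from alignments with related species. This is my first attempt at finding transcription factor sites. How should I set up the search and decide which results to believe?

The setting to worry about most is the background, and you should use two. If you supply only a model of your own AT-rich regions, MEME expects plenty of AT-rich words. A functional site with that same bias may then be too weakly enriched to stand out among all the patterns searched. A model of all the organism's promoters can bring it back, though it may also miss other motifs or promote junk.

First, discard recent duplicates and extract the 200 bases before each start. Try 500 later, as extra sequence can weaken the signal.

Next, make one background file from a few kilobases surrounding your starts and another from every Neurospora promoter. Run the same MEME command with each, and add a word counter such as Weeder. **Keep everything that any run finds.** Requiring agreement would throw away the very motifs you are trying to rescue.

Mask the top motif and rerun, matching the masked length in your controls. That clears out lookalikes, but don't count on it to overcome the local background.

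Now scan with your pooled motifs plus known fungal matrices. Loosen a cutoff only when it builds the peak near the start without adding many distant hits. Give each motif three tests, correcting for how many motifs you examine:

- Shuffle the promoters 10,000 times, preserving dinucleotides. Enrichment is the real count over the mean shuffled count, and p is the proportion of shuffles that equal or exceed the real count.
- Count k hits in the proximal window and m in an equal window immediately upstream. Test k against Binomial(k + m, 0.5), one-sided.
- Use a one-sided rank-sum test for higher conservation within hits than elsewhere in the promoters.

Believe triple passes first, but plot the others, since a sharp peak or GC gradient can fool the window test. All this was worked out on one gene family, and no best Markov order is established. Use any known sites in your genes as positive controls, and remember that rare or degenerate ones may still escape.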